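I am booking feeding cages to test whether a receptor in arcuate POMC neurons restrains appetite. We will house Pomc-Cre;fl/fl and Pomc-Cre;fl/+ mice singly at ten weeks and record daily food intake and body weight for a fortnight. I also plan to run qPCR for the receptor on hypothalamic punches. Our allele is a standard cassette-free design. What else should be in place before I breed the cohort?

Book cages for fl/fl littermates that have no Cre. Your present controls retain a wild-type copy of the receptor gene in every cell, whereas your mutants depend on the engineered copies throughout the body. If those copies work poorly, overeating could originate anywhere.

There is a precedent in a developmental gene. A cassette-free mouse Lhx5 allele, with its loxP sites in introns, produces null-like forebrain defects in the absence of Cre. Your receptor allele may be perfectly sound, and this is how to find out.

First, mate Cre;fl/+ mice to fl/+ mice and retain wild-type, Cre-negative fl/fl, Cre;fl/+ and Cre;fl/fl offspring. About a quarter of the Cre-negative pups should be homozygous, so investigate a clear shortage at weaning.

Second, run all four groups through the feeding assay together, matched for age and sex and equally accustomed to single housing. Intake is variable, so make the added groups large enough to reveal the difference you care about.

Third, stain the arcuate nucleus of a few mice per group with a validated receptor antibody, confirming that the POMC neurons are present. If they are missing, stain younger animals. Your qPCR cannot do this job, because transcript can persist where protein is undetectable. A normal stain in some other tissue would not settle it either.

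Fourth, if homozygotes without Cre eat abnormally or lack receptor, test their DNA for the deleted allele. Recombination in a parent's germline can deliver it to pups that never inherit Cre. With that ruled out, describe the floxed allele as impaired, and count only the difference between the two homozygous groups as a possible effect of deletion.

Then choose your claim. If the Cre-negative homozygotes have normal receptor and intake, assign overeating unique to Cre;fl/fl mice to the Pomc-Cre lineage. If both homozygous groups overeat equally, report a general loss-of-function phenotype and leave POMC neurons out of the conclusion.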